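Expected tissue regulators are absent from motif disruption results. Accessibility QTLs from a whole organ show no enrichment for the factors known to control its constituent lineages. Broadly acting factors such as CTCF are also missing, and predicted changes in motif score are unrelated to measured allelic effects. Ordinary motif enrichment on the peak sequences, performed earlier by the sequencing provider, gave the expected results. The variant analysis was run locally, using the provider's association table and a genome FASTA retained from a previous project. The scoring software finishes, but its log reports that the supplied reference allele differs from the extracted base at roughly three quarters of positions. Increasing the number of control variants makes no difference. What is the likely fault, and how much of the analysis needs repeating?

The FASTA is most likely from a different genome build than the association table. Three quarters is the mismatch rate expected from reading random bases, so the software has been scoring the wrong sequence contexts. The provider's peak enrichment worked because it never used your FASTA.

An off-by-one error, from confusing zero-based and one-based coordinates, gives a similar rate. To distinguish them, take a few hundred SNPs and compare the reference allele with the FASTA at the stated position and one base either side. Near-complete agreement at one offset means the coordinate conversion needs correcting. Otherwise, compare your chromosome lengths with the provider's BAM header, or look up several rsIDs in both builds.

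For a build mismatch, obtain the provider's exact FASTA, using liftover only if you need the other build. Confirm essentially 100% agreement before scoring, for example with bcftools norm --check-ref e on a VCF. Don't force agreement by swapping alleles, as the flanks would remain wrong. Also confirm which allele the effect sizes refer to.

Repeat every local step that used the sequence or faulty coordinates: extraction, control matching, motif scoring, enrichment and comparison with allelic effects. The provider's alignments, peaks and QTL calls should stand. Try CTCF first, where the stronger motif allele should usually be the more accessible one.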